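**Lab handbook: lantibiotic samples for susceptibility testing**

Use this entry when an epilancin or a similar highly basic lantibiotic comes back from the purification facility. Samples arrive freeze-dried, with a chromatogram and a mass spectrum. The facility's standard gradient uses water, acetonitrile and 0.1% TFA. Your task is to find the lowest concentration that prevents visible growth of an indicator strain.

A basic peptide dried from TFA is a trifluoroacetate salt, and in that form an epilancin can appear much less active, even though the counterion is too dilute to affect growth itself.

1. Dissolve the sample in 2 mM HCl, because this releases trifluoroacetate as volatile TFA, which water cannot do.
2. Snap-freeze it and lyophilize overnight to draw off the TFA.
3. Perform both steps at least three times, because one pass may leave some behind.
4. Only now add sterile water. Quantify the stock, since handling loses peptide and the salt mass has changed.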